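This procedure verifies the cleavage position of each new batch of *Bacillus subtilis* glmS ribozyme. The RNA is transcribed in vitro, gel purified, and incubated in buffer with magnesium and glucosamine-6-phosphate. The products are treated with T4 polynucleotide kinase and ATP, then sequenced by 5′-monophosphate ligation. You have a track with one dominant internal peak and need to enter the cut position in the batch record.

The natural first move is to place the cut immediately before the peak, and here that is correct.

1. Check the RNA's source. Inside RNase J1-deficient *B. subtilis*, an unidentified activity trims two nucleotides from this ribozyme's 5′-hydroxyl product, moving the monophosphate peak to +3. This batch never encountered cells or extract, so that activity is absent.
2. Assign the peak to +1, the first nucleotide after the cut, because kinase makes the original end ligatable without shortening it.
3. Record the bond just upstream, with no offset.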